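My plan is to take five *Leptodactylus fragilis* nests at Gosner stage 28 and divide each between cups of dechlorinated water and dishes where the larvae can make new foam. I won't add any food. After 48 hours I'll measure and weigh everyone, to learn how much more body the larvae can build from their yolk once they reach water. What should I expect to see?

The usual approach would be to call both groups fasting and credit the size gap to yolk, but withholding food doesn't guarantee a fast. I should expect larger larvae in the cups, with no visible yolk, guts full of brown material and signs of feces. Their foam-building siblings should still be packed with yolk.

Faster yolk use probably accounts for some of the growth. The swimmers probably also swallow something, although the material could be their own waste. Any feeding would make yolk conversion look better than it is, and water uptake could add size too.

So I'll photograph both groups from below at the split and at 12, 24 and 48 hours, recording yolk separately from other contents. That will show whether the size gap comes first. I'll collect dry masses at the same ages and base conversion only on those taken before anything but yolk appears. If brown material beats my first sample, I'll report larger size in water, with yolk use and incidental feeding both named as possible contributors.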